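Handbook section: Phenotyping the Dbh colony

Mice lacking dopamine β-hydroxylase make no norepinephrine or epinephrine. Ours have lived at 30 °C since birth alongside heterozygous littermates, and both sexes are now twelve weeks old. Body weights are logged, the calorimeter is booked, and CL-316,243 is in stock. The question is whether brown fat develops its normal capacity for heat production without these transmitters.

1. Leave out the customary pentobarbital. It depresses circulation and breathing, which these mutants probably cannot counter, so normal fat may appear badly impaired. Dosing both genotypes equally does not fix that. This explanation remains untested, which makes step 6 essential.
2. Record weighed, conscious mice singly at 33 °C for 90 minutes so that exploration and cold-driven metabolism subside.
3. Give saline to reveal each animal's reaction to handling. Wait one pilot-determined interval for all mice.
4. Administer 1 mg/kg CL-316,243 subcutaneously and record for three hours. Induced expenditure is the average over about minutes 40–180 minus settled baseline. Starting late excludes the injection spike.
5. Account for size with `induced expenditure ~ genotype * sex + body mass`. Contrast genotypes within each sex, and rule out activity differences.
6. Verify any shortfall where blood supply cannot matter. Follow respiration of fresh collagenase-digested brown fat through baseline, 1.25 µM CL-316,243, 1 µM oligomycin, and 10 µM FCCP. If respiration, depot weight, UCP1, and respiratory chain proteins are normal, look outside brown fat.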